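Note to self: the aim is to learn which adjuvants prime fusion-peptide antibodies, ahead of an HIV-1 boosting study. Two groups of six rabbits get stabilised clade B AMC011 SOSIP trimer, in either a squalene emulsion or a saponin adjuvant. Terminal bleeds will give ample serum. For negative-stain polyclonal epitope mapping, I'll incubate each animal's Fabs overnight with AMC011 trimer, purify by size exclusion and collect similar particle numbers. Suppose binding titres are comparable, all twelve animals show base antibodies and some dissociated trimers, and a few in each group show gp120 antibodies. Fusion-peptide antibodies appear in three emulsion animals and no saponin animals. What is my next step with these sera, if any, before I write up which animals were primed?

Three of six against none of six invites the conclusion that only the emulsion primed fusion-peptide antibodies. That split could easily be chance, but there is an earlier question, which is whether an animal with no fusion-peptide density was really unprimed. If a saponin rabbit later proved to have these antibodies, how would good microscopy have missed them?

A generally weaker response is unlikely, because titres are comparable and every animal shows base antibodies. Similar particle numbers argue against uneven sampling, and the probe matches the immunogen, so sequence mismatch is no explanation. Negative stain could confuse neighbouring epitopes, but that mainly affects how I label the positives.

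The dissociated trimers are harder to dismiss. I assign epitopes on trimers that survive overnight incubation and size exclusion. Antibodies binding around the fusion peptide, near the contacts between protomers, could help pull the trimer apart and so remove themselves from the map. Base antibodies may account for all the dissociation, but seeing it in both groups doesn't tell me that the same antibodies were lost. Weak, newly primed antibodies could also fall off as monovalent Fabs on the column. Either loss is plausible, and would hide exactly the responses that a boost might expand.

Collecting more particles would mostly sample the same survivors. With ample serum, I can instead use a readout that needs no intact trimer and lets antibodies bind with both arms.

Before writing up, I'll titrate all twelve sera by ELISA against the AMC011 fusion peptide, tethered at its C terminus to leave the N terminus free. I'll include a scrambled peptide for background, and require the three mapped positives to react before giving negatives any weight. Animals positive by either method will count as primed, and the rest as undetected, since a peptide can miss conformational antibodies. I'm confident the maps alone cannot exclude saponin priming, though unsure whether hidden responders will appear.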